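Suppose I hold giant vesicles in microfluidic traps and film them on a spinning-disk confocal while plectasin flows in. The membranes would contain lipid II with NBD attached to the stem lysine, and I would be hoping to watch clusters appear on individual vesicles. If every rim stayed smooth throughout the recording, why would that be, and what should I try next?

Smooth rims are expected, because NBD on that lysine conceals plectasin clustering. The reason is unresolved: the stem backbone is rigid in the complex, so the dye may upset a contact needed for binding or assembly, or, as an untested idea, assemblies may dim it. Clusters do appear with NBD at the far end of the isoprenyl tail. Trap DOPC vesicles containing 0.4 mol% of that probe and film with and without 1 µM plectasin. Confirm by dye-free atomic force microscopy, comparing 1% lipid II with none.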